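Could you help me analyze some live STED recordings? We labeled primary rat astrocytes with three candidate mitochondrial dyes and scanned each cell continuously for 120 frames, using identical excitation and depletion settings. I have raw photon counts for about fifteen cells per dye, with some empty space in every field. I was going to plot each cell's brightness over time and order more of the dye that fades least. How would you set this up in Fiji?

A quick ranking by cell brightness could have you buying the leakiest dye. Mitochondria injured by scanning can shed label into the endoplasmic reticulum (ER), where it keeps emitting, so the cell looks bright while the structures you care about fade. Steps 2 to 4 matter most.

1. Confirm that starting brightness was similar across dyes, and adjust loading in a repeat if it was not. Work on the raw counts, with a fixed outline around each cell and a background region nearby.

2. Duplicate the stack, blur it lightly, and apply Otsu thresholding with the threshold calculated for each image. Mitochondria move, and a single cutoff would discard dimming pixels and understate loss. Treat all dyes alike.

3. Look at masks from the beginning, middle and end. If they include ER or omit faint mitochondria, stop the analysis there or segment an independent mitochondrial marker.

4. In every unblurred frame, record the means of the mask (M), cell (C), cytoplasm outside a slightly dilated mask (O) and background (B). Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, together with the same expression for C. Compare dyes by frames to 20% mitochondrial loss and by final retention, as differences may emerge late.

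5. Plot (O − B)/(M − B). Suspect redistribution if it increases, if cells brighten early, or if the C curve sits above the M curve. Confirm with line profiles in cells expressing an ER marker.

6. Score photodamage by measuring full width at half maximum across mitochondria and noting when it reaches 125% of the initial width.

7. Repeat with slightly higher and lower thresholds. The masks and ratio have not been formally validated, so trust only a ranking that holds.

This measures usable signal, combining bleaching, leakage and dilution by swelling. Bleaching alone would require immobilized dye. If a label stays put and its two curves agree, your original plot is adequate for it.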